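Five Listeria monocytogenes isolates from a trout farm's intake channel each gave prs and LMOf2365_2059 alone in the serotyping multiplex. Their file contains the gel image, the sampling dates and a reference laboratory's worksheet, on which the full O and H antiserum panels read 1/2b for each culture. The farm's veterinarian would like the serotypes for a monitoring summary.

Reading 1/2b straight from these bands is customary, but it assumes that marker genes always track antigens. Subtract LMOf2365_1900 from a 4b strain, or replace lmo0737 with LMOf2365_2059 in a 1/2a strain, and the same bands result while the antigens stay unchanged. It follows that only independent evidence, from genome relatedness or serology, can separate the three. Here the antigens were measured directly. The O reactions exclude 4b and the H reactions exclude 1/2a, so the customary reading holds. Report all five as 1/2b, citing the serology, without further testing.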